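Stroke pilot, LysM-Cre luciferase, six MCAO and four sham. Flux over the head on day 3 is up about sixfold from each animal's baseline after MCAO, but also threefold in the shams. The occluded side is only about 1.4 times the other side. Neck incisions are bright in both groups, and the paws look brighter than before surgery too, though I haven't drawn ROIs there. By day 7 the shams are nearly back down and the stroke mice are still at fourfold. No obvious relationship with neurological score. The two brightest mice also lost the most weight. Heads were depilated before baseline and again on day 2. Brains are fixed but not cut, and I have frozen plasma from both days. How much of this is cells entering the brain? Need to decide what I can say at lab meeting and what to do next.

You can't assign a fraction yet, and much of it is probably outside the brain. Bright shams, incisions and paws suggest surgical and systemic myeloid activation, with possible scalp irritation from day 2 depilation. Background in these mice is also high and varies between sessions, so fold change from baseline can overstate local inflammation. The 1.4-fold asymmetry and day 7 persistence are your best evidence for a brain component, but subtracting shams won't isolate it, because stroke mice are sicker. LysM also labels some microglia.

At lab meeting, I'd say: "Myeloid signal over the head is larger and lasts longer after MCAO than after sham surgery, but its source is unconfirmed." Six mice can't settle the relationship with neurological score.

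First, draw paw, neck, hemisphere and untouched fur ROIs on the existing images. For each session, calculate (occluded side flux minus other side flux) / fur flux, and check that it exceeds baseline and sham values. If head flux tracks paws and weight loss, that favors a systemic response. Then section the brains for Ly6G, Iba1, TMEM119 and infarct size, comparing counts with the final scan, since they can't establish day 3 burden if collected later. Run plasma serum amyloid A or IL-6, and check the two brightest mice's records for infection or dehydration.

Next time, clip rather than depilate, shield the neck, and take a day 3 subgroup. Give luciferin, perfuse briefly and immediately image brain, skull and scalp separately, then run hemisphere flow cytometry for CD45, CD11b, Ly6G and Ly6C to count infiltrating cells.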